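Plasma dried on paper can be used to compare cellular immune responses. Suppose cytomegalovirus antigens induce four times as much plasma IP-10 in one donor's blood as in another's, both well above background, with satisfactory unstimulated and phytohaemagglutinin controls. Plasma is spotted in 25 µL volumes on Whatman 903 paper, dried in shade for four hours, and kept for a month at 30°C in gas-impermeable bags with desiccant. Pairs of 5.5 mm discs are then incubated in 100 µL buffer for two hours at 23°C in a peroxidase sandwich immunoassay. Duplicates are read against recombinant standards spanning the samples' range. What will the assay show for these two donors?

Let's put the fourfold difference on the left of the board and ask what could change it before we reach the plate reader. The cells have already done their work, so the paper only needs to preserve IP-10 well enough for two antibodies to recognise it.

A month at 30°C makes us think about degradation. However, proteolysis and most other damage depend heavily on water and molecular mobility. We have dried a small, disulphide-stabilised protein in a protective matrix of plasma proteins and sealed it with desiccant, so losses should be modest. A shared loss would also cancel: if both samples lost 20%, we would have 3.2 against 0.8, which is still fourfold. To halve the ratio, the stronger sample would need half the fractional recovery of the weaker one, and identical storage gives us no reason to expect that.

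Then we ask whether enough reaches the well. Two 5.5 mm discs cover about 48 mm². If 25 µL spreads to roughly 13 to 15 mm across, the pair holds roughly 7 to 9 µL of plasma, giving about an 11- to 15-fold dilution in 100 µL. Two hours should release much of a small soluble protein, and any fraction left behind should be similar for both donors. Dilution could obscure a borderline response, but these are well above background, and the standards span the samples' range.

We should therefore see clear cytomegalovirus responses in both donors, with one giving about four times as much IP-10 as the other when read from the standard curve. Concentrations in the wells will be lower than in the original plasma, so absolute plasma values would need a volume and recovery correction, but the comparison between donors should hold.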